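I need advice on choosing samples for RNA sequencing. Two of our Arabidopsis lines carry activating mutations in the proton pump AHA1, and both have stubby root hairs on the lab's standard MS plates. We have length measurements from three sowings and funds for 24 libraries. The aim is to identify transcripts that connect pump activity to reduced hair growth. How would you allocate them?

Use three genotypes, two buffer strengths and four independent root pools. Standard plates usually contain only 0.5 g/L MES, which lets overactive pumps lower the surrounding pH enough to shorten hairs. Sequencing only those roots would mix the pump's effects with the response to acidic medium, and the growth difference you hope to explain may reverse once pH is held steadier.

Before extracting RNA, raise wild type and both mutants on standard plates and on plates with 10 mM MES, which is 2.13 g/L monohydrate. Set each to pH 5.7 with KOH, preferably matching potassium. Photograph all seedlings at one age, average hair length per seedling, and fit length against genotype, buffer and their interaction. Mutants that catch up with or overtake wild type at 10 mM implicate external acid.

Then apply the same model to expression. Differences confined to standard plates are candidate acid responses, while those shared across media are better candidates for pump effects. Neither pattern proves wall loosening, since pH also affects nutrient uptake.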